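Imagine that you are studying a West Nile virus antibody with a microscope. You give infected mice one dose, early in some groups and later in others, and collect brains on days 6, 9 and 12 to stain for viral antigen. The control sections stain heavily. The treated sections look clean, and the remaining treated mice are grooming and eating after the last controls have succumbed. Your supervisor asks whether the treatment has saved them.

You cannot tell yet, because your last sample came too soon. A clean section has the same weakness as a clean early scan: it describes one place on one day. Antibody can suppress an infection that the host never brings under control, even when that host is immunologically normal. With neurotropic viruses, resurgence can follow the dose by two or three weeks, and death can follow infection by more than two months.

So reserve a survival cohort for every dosing time, and watch it for months. That is the essential change. Then add tissue collections two, three and several more weeks after dosing. Sample the inoculation site and spinal cord as well as the brain, and use quantitative RT-PCR to look for what staining misses.

Which schedule should you bet on? Bet on the earlier one, then test it against long-term survival, because there are weak hints that the order can flip. Laboratories do not all agree, and these timings come largely from rabies and its relatives, so check whether your virus behaves likewise.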